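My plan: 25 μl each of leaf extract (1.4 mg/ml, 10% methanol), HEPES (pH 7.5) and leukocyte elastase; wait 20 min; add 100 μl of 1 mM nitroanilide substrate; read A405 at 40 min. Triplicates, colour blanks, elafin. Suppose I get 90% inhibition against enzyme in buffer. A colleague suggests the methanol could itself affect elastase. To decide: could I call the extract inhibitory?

The elastase first spends 20 minutes in 75 μl of buffered mixture containing about 3.3% methanol and 0.47 mg/ml extract. Adding substrate brings the volume to 175 μl, so for the next 40 minutes it works in about 1.4% methanol and 0.2 mg/ml extract. The control enzyme experiences the same waits at the same pH, but without solvent.

Methanol could loosen the fold, alter substrate binding or compete with water for the acyl-enzyme. To explain the result, however, it would have to remove nine tenths of the activity. Leukocyte elastase is a compact, disulfide-stabilised protease routinely assayed with a few percent organic solvent, and it should remain folded and active throughout. Even allowing a rough, generous 20% solvent loss, the extract would reduce activity from 80 to 10 units, which is still about 88% inhibition.

During the wait, the enzyme may also meet leaf tannins that bind or aggregate it. At this extract concentration they could account for much of the effect, but that would still be inhibition by the extract, with its mechanism and selectivity left open.

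Yes, a 90% reduction after colour correction would justify calling the extract inhibitory to leukocyte elastase in this assay at 200 μg/ml final concentration. Control wells receiving 25 μl of 10% methanol in place of extract would refine the percentage, but are very unlikely to change the conclusion.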